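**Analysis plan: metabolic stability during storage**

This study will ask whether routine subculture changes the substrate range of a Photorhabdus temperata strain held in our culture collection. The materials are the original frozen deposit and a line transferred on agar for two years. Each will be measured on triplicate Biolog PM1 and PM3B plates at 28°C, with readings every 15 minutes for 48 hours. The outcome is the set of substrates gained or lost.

**Assay conditions.** Standard IF-0a will be replaced, because its reported inhibition of Photorhabdus could flatten both profiles and conceal real differences. The base will be sterile, ammonium-free M9 containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A, at pH 6.8. Since related strains cannot use inorganic nitrogen, PM1 will receive 0.05% w/v Casamino Acids. PM3B will receive only 20 mM D-mannose, with glutamine as its positive control. Suspensions at 85% transmittance will be diluted 1:100 and loaded at 100 µL per well.

**Validation.** The recipe rests on sparse evidence from other Photorhabdus species. Both lines will therefore first be tested in M9 and IF-0a, each containing both supplements and equal dye and cells. Less color in IF-0a will be attributed to the base fluid.

**Scoring.** A substrate will count as supporting respiration when every replicate exceeds its plate's negative control. A gain or loss will require consistent, opposite calls in the two lines. A blank ammonia well will not disqualify a plate.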